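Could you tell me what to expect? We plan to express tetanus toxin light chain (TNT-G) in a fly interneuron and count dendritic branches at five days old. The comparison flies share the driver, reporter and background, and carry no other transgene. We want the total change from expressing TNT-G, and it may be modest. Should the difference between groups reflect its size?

Yes, though a modest effect measured against a single baseline does make me pause. A comparator that acts like the treatment subtracts part of the answer. In some leukaemia lines, for unknown reasons, an "inactive" control compound even kills more cells than the inhibitor it accompanies.

That requires something in the comparator that can act. In fly work it is the inactivated toxin, IMPTNT-V, which can slightly alter branching, perhaps through residual activity, and so conceal subtle effects.

Your comparison flies contain neither toxin, so they already provide the reporter-only baseline. Expect the difference to estimate the whole change. Go ahead, and report TNT-G minus control with its confidence interval.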